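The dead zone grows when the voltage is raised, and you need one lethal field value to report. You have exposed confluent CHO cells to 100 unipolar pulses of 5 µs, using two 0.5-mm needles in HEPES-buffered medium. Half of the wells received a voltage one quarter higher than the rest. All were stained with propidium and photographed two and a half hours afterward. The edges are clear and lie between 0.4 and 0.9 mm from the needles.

Most people would first simulate the field and read its value at each lesion edge, and here that is correct. A higher voltage should enlarge the lesion because it carries the lethal field farther out.

That calculation becomes unreliable when lethal trains use pulses of around 100 µs or more, since bubbles can then cover a slender cathode and reroute the current. Your pulses last only 5 µs, so the matched needles are suitable. Next-day staining can also mislead, as cell loss and regrowth pull the edge inward, but your photographs fall within the preferred 2–4 hours. Continue with the data you have.

1. Build a model with your needle diameters, spacing, well dimensions, and depth of medium. Apply 1 V between the needles.
2. Export the field about 5 µm above the well bottom, where the cells lie. This is the field per volt, e.
3. Locate the anode center in each photograph. Measure the distance r to the edge of the stained zone, at 90 degrees to the line connecting the needles. Skip the cathode side, where cells sometimes lift off.
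4. Calculate V × e(r) for each well, using the voltage V that it received.
5. Compare the two groups. Their thresholds should agree within the scatter among replicate wells, even though their radii differ. The approach has had mixed success across labs, so this comparison is your own test of it.
6. Place a thermochromic sheet under the needle tips and repeat the stronger train to check for heating.
7. If this line is new to you, make the routine timing check. Stain spare wells at intervals through 24 hours and see when the lesion is largest after resealing.
8. Report the threshold together with pulse duration, number, and rate. It describes that exposure in a monolayer, and any use in tissue needs separate validation.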